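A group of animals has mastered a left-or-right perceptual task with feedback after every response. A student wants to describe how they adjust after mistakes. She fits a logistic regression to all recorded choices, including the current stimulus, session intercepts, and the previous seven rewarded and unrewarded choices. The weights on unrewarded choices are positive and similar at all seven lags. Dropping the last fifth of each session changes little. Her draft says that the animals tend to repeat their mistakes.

1. What else could explain her weights?

The animals may sometimes ignore the stimulus and stick to one side. Such episodes supply disproportionately many errors and can make true switching appear as repetition. Her flat positive weights are one warning. Repetition that increases with consecutive errors would be another. Trimming cannot remove episodes earlier in a session.

2. What should her main analysis be?

She should separate trials using a hidden Markov model with logistic stimulus and bias weights per state, choosing among one to four states by held-out likelihood after multiple starts. States with steep psychometric curves count as engaged, and a posterior of 0.8 is a starting cutoff. She then refits engaged and disengaged trials with their original lags, reporting both beside the pooled fit, with intervals and error counts.

3. Would negative engaged weights prove switching?

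They would not, because removing repetitive runs can create that sign, and evidence for reversal is still narrow. She should recheck both warnings and compare her weights with identically analysed simulations containing state changes but no history effects.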